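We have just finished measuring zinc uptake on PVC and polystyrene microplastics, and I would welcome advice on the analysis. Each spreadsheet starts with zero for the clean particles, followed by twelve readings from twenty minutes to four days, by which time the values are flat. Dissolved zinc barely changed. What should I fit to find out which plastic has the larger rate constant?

Take out that zero row first. Then fit each plastic's remaining readings to q = qe − (qe − q0)exp(−kt), allowing the plateau qe, intercept q0 and constant k to float.

Zinc may rush in while diffusion layers are still developing inside the particles, and q0 allows for that head start. Pinning the curve to zero can multiply k by up to ten or so, differently for each plastic, so a handsome fit could name the wrong winner. Your new estimates may still be off about twofold, so treat small differences cautiously.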